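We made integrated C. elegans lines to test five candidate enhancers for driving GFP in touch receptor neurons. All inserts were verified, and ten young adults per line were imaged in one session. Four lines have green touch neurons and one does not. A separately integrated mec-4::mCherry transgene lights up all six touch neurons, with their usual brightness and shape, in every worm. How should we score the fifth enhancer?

A green neuron arises when two conditions hold: the cell exists with its proper identity, and the enhancer works in it. Darkness means that at least one condition failed. When GFP is the only readout, a line that has lost or altered its target cells therefore mimics a silent enhancer, and an independent marker stain is needed.

Here, mec-4::mCherry already establishes the first condition in the very worms that lack GFP. Only the second remains. Score the fifth enhancer as having no detectable activity in young adult touch neurons, with no further staining.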